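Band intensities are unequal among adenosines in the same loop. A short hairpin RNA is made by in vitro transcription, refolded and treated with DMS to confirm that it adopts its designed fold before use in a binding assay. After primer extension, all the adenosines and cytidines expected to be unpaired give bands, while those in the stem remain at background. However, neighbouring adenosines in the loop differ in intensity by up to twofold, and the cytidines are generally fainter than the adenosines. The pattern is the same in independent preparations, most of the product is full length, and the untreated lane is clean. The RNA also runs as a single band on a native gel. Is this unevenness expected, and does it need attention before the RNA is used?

Yes, this unevenness is expected, and it needs no attention. Reactive loop bases, a protected stem, a clean untreated lane and a single native band are just what you'd hope to see from a correctly folded hairpin, so go ahead with the binding assay.

DMS reports how accessible and reactive N1 of adenine and N3 of cytosine are, and unpaired bases are not all equally exposed. Loop residues stack on their neighbours or the closing pair, form transient hydrogen bonds and sit in different electrostatic environments. That easily produces twofold differences between adjacent adenosines. Cytidines are generally less reactive than adenosines under these conditions, so their fainter bands are normal too.

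The reproducibility between preparations suggests that you are seeing the loop's own characteristic pattern. Having mostly full-length product also means that you are near single-hit conditions, so overmodification is unlikely to be distorting it.

For the binding assay, use the same refolding protocol and keep the salt, magnesium and temperature close to those used for probing. If you need a much higher RNA concentration, refolding dilute and snap cooling helps to favour the hairpin over a duplex. Keep this gel as your free RNA reference, because loop bands that change when the partner is added can help locate the binding site.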